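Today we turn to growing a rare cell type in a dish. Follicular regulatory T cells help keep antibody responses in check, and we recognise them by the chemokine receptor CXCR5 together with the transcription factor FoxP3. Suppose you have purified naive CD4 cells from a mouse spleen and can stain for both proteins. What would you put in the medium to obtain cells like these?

You might choose one treatment per marker, but TGF-β delivers both. Add it as you activate with anti-CD3 and anti-CD28, block IFN-γ and IL-4, and wait three and a half days. Expect around forty percent double-positives or more, though check by staining, because that yield comes from one laboratory.

Above all, resist adding more. The cells' own IL-2 strikes the balance: extra suppresses CXCR5, and blockade undermines FoxP3. IL-6 with IL-21 all but erases newly induced FoxP3. Tregs harvested from immunised mice tolerate that pair, but those you make in a dish do not.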